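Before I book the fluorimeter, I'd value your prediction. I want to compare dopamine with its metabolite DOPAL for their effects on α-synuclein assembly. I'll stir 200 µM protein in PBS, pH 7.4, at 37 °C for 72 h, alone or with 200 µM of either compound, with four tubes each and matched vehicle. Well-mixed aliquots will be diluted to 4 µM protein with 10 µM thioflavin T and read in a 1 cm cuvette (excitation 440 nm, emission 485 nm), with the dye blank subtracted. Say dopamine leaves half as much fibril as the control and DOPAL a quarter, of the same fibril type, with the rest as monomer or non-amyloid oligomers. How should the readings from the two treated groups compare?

Let's start with what reaches the cuvette. Going from 200 to 4 µM protein is a fiftyfold dilution, so we carry over 4 µM of catechol equivalents. The control contains at most 4 µM protein in fibrils, and the treated samples at most 2 and 1 µM. Since each dye site spans several protein molecules, 10 µM thioflavin T is in excess, and signal should roughly follow fibril mass.

Now, three days of stirring in aerated PBS will oxidise both compounds, and the tubes may turn brown. Could those products absorb our light? If we allow a rough extinction coefficient of 2,000–5,000 per molar per centimetre, we get an absorbance of 0.008–0.02. That costs a few percent of the signal. To erase a twofold difference, we would need about 0.3 more effective absorbance in the dopamine sample, which is far out of reach. Collisional quenching at micromolar concentrations is smaller still.

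Could oxidation products instead sit on the fibrils and displace or quench bound dye? Dilution doesn't necessarily remove that effect, so it is the less certain one. But it would have to halve the brightness of dopamine fibrils relative to DOPAL fibrils to hide the difference. With the same fibril type, excess dye and catechol also consumed in soluble adducts and polymer, a modest bias is more plausible. Adding aged compound to control fibrils is a cheap check.

The remaining handling gives us little concern. Vehicle is matched and diluted, stirring and tube surfaces are shared, mixing prevents us from leaving settled fibrils behind, and monomer and non-amyloid oligomers add little fluorescence.

So we should expect the DOPAL group to read about half as high as the dopamine group after blank subtraction. With the control set to 100, that is roughly 50 for dopamine and 25 for DOPAL.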